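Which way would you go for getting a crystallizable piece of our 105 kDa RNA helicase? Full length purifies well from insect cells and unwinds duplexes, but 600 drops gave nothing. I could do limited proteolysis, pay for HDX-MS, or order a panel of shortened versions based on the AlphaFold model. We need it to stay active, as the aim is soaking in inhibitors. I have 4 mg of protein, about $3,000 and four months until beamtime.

I would order the AlphaFold-based panel now and run limited proteolysis while you wait. Cloning and expression are your slow steps, and HDX-MS could consume most of the budget without producing a construct.

- Design six to eight versions that trim disordered ends, keeping both RecA domains and any accessory domains packed against them. Borrow boundaries from crystallized homologs, and subclone by PCR to save money.
- Digest about 200 µg in total with trypsin and chymotrypsin at 1:100 to 1:1,000 by weight, with and without RNA and nucleotide. Identify stable fragments by intact mass and adjust your boundaries.
- Try E. coli for speed, but start baculoviruses in parallel. Advance the best two or three by size exclusion, thermal stability and unwinding, since ATPase activity alone can survive loss of helicase function.

Aim to set trays by week eight. Meanwhile, spend about 2 mg of full-length protein on screens with ADP or with AMP-PNP and a 10-mer single-stranded RNA, and on in situ proteolysis. Favor a state that leaves your inhibitor site free, and test DMSO tolerance as soon as crystals appear, cocrystallizing if soaks crack them.

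HDX-MS becomes worthwhile only if the model and digests leave the boundaries unclear.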